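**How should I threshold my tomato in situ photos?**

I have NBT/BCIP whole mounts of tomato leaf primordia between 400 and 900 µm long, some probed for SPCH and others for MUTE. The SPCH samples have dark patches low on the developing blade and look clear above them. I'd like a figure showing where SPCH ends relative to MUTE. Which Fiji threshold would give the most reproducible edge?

**Best answer**

I would change the detection before measuring anything. Lone SPCH cells above those patches may leave no visible precipitate, and no threshold can recover them. You could get a very reproducible edge that sits too low and understates the overlap with MUTE.

Keep your DIG probes, still one per sample, and run new primordia with tyramide signal amplification:

1. Following the stringency washes, treat with hydrogen peroxide and block.
2. Incubate with mouse anti-DIG, wash, add goat anti-mouse peroxidase conjugate, and wash again.
3. React with Alexa Fluor 488 tyramide. Begin with the kit conditions and adjust until sense samples are blank.
4. Leave the tissue for two days in 1% Calcofluor White in ClearSee, then mount in ClearSee.
5. Take confocal stacks all the way to the tip, and mark each epidermal cell containing a cluster of granules.

Plot those positions for each gene. Your old edge might hold up, since the evidence for missed cells is qualitative and limited to SPCH in one species. Comparing the new map with your photos will tell you.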